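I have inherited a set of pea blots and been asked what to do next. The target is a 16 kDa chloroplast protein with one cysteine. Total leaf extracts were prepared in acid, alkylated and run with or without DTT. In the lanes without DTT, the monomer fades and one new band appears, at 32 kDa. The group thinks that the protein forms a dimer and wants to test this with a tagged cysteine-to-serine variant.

With unreduced leaf extract, I would worry about a new band at 50–55 kDa, where the Rubisco large subunit can give extra nonspecific signal. This one is at 32 kDa, well clear of it, so that explanation does not apply. Its size, its sensitivity to DTT and the fading monomer make a disulfide-linked dimer a sensible working interpretation. I will go ahead and compare tagged wild-type protein with the variant, with and without DTT. If the cysteine forms the link, only the wild type should give the upper band.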